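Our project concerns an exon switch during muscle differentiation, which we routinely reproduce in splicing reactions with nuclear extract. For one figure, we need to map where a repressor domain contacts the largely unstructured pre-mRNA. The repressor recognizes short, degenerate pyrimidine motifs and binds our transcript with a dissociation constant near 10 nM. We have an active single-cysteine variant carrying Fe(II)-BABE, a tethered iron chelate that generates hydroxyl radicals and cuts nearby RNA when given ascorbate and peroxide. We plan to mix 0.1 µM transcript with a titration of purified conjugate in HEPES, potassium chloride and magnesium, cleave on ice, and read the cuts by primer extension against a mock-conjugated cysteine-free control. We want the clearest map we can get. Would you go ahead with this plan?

Your chemistry looks sound. The conjugate is active, cleavage on ice is reasonable, and the mock-conjugated control should reveal background cuts and reverse transcriptase stops. HEPES scavenges some radicals, but cuts close to a tether usually survive that. With RNA at ten times the dissociation constant, occupancy should be ample too.

What I wonder about is where the protein will sit. That 10 nM describes binding to the transcript as a whole and does not establish a unique site. Short, degenerate pyrimidine motifs are likely to occur many times, and on naked, unstructured RNA nearly all are accessible. The flexible chain can also brush past the iron from far away in the sequence. Both effects could give widespread cuts that truly depend on the conjugate, so your control would not subtract them.

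Would the titration solve this? Keeping protein below RNA reduces the filling of weak sites, but sites of similar affinity would still be occupied on different molecules, and the chain would be just as mobile. You might get a fainter version of the same blur. Competitor RNA would draw off loosely bound protein, though it would leave the transcript equally exposed.

You do have a setting in which the repressor presumably finds its functional position, namely the extract that reproduces the switch. Nuclear extract is rich in proteins that coat pre-mRNA. They should cover incidental motifs and compete for loose stretches, while any partners stabilize the relevant complex. The cruder mixture could therefore give the cleaner map. Against that, extract can quench radicals and consume peroxide, and endogenous repressor may compete. Those mainly threaten signal strength, and your splicing reactions already show that the RNA survives. I think the trade favours extract, although I am only moderately sure.

I would change the plan and titrate the conjugate into extract under your repressing conditions, then chill and cleave, with the cysteine-free control treated identically. Dialyse the extract beforehand into buffer without glycerol, since the usual storage concentration would quench much of your signal.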